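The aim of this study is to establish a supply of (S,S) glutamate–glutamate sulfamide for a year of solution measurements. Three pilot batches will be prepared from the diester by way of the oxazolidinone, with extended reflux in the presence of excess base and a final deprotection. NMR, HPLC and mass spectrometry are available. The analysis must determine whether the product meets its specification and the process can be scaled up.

Most chemists would first confirm the mass and count stray NMR signals as impurities. That could pass a mixture, because this route can give diastereomers of this sulfamide, identical in mass.

The primary outcome will therefore be the diastereomer ratio in crude and purified product. We will make a reference with one (R)-glutamate partner and spike it in, both to assign extra signals and to demonstrate resolution by HPLC or NMR.

We will verify the starting ester's enantiopurity and sample early in reflux, late in reflux and after deprotection. Epimerization in hot base is only one candidate source. An increase will implicate the step concerned, while a flat ratio will direct us to the starting material or oxazolidinone preparation.

If the resolving method finds one diastereomer, we will scale up the existing process. If enantiopure ester yields a mixture, we will first try the complete sulfamoyl chloride procedure from the same lot, with base-free activation, a 30-minute mild coupling and room-temperature hydrolysis. We will remeasure its ratio and scale it up if it shows one diastereomer.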